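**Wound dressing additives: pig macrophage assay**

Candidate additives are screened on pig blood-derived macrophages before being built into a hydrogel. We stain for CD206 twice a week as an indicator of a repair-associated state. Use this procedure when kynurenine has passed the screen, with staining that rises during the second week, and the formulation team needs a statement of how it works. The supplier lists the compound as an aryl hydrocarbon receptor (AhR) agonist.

The catalog description covers only the compound you added. Macrophages can process kynurenine into quinolinate, which is the leading suspect for a response this slow. Support comes mainly from small mouse experiments, so establish the route in pig cells. Give step 3 priority.

1. **Compare onset.** Dose parallel wells with vehicle, kynurenine, quinolinate or NAD+. Use equal concentrations, starting at 20 µM if that suits the intended tissue exposure, and stain early and late. An active product should work sooner than its source. NAD+ tests for activity beyond quinolinate.
2. **Follow the chemistry.** Add isotope-labeled kynurenine and analyze cell extracts and medium by mass spectrometry. Schedule readouts after quinolinate appears, since stopping early can miss the effect. If fibroblasts are included, assay them separately and exchange conditioned media, because cell types can share a pathway.
3. **Interrupt conversion and supply the product.** Prepare vehicle, kynurenine and quinolinate wells both with and without UPF648, an inhibitor of kynurenine 3-monooxygenase. Check viability and confirm reduced quinolinate synthesis. Accept conversion as the explanation when kynurenine becomes ineffective and quinolinate stays effective. Without the quinolinate wells, a general loss of responsiveness would look like success.
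4. **Measure behavior.** CD206 alone does not establish function. Assay T-cell proliferation, beginning near a 5:1 ratio of T cells to macrophages. Untreated macrophages should suppress only slightly, leaving room to detect an increase.
5. **Examine signaling last.** The working model has secreted quinolinate stimulating NMDA receptors, followed by Foxo1 phosphorylation and loss, which lifts repression of PPARγ. Look for mimicry by a receptor agonist, little extra effect in combination, and loss of activity with an antagonist. Add knockdown, because existing support for this receptor comes chiefly from drugs.
6. **Report within the evidence.** Mark untested links as proposed, and leave an AhR contribution open unless you tested it. If quinolinate is never made, or verified inhibition leaves the response intact, investigate direct signaling or a different kynurenine product.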